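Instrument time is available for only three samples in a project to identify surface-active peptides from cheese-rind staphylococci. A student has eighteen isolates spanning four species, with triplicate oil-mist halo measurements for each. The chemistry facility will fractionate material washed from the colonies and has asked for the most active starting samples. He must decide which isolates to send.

1. Sending the three with the biggest halos seems obvious, but what could go wrong? Halos reward peptides that migrate. Poorly soluble ones apparently stay put, so the best starting material could be overlooked.

2. How should he choose? For all eighteen, he should vortex an unsprayed colony in 500 µL of water and rest 20 µL on Parafilm for one minute, with water and 1% SDS for comparison. The isolates giving consistently widest drops should go.

3. Will his shortlist change? Evidence is too limited to predict that. Comparing the drop and halo rankings will tell him.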